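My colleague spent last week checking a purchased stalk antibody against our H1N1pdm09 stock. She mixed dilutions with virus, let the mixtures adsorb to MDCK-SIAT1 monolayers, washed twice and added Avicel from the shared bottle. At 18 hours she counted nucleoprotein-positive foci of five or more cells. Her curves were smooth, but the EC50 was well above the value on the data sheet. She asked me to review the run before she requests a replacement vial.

Premixing and then washing is routine, but it removes antibody before foci grow. Stalk antibodies can act largely by limiting spread, so washout can make one look about ten times weaker. She should repeat the titration with each antibody dilution at full final concentration in the Avicel, keeping her five-cell cutoff. Preincubation may even prove unnecessary. Since this pattern is not established for every antibody, she should run continuous, overlay-only and washout wells together in triplicate, and ask about the supplier's timing and focus definition before blaming the vial.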